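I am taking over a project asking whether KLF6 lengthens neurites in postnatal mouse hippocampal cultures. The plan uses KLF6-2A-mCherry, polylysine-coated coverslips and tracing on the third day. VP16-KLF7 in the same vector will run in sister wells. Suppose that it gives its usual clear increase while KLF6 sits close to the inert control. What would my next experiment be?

Most people would ask whether the neurons were already growing as fast as they could, but an increase in the sister wells would dispose of that.

What remains untested is whether my protein survives the way it has been packaged. A positive control vouches for the assay and for its own construct. It cannot vouch for another protein carrying the same appendage, however similar the two are.

So the KLF7 wells could make me overconfident about a false negative, and I might declare hippocampal neurons unresponsive to KLF6. In rat cortical cultures, joining KLF6 to 2A-mCherry can take away most of its effect while VP16-KLF7 remains effective. That loss is unexplained, and whether it extends to my mouse cells needs checking.

My next experiment would therefore compare untagged KLF6, the linked version and EBFP, all in one CMV backbone. The untagged gene would keep its stop codon. Every arm would receive one part separate EGFP plasmid per four parts test DNA, with the same total, and I would check KLF6 staining in green cells. I would trace at least 200 per condition and use three litters. If only untagged KLF6 lengthened neurites, I would retire the linked plasmid and continue with co-transfection.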